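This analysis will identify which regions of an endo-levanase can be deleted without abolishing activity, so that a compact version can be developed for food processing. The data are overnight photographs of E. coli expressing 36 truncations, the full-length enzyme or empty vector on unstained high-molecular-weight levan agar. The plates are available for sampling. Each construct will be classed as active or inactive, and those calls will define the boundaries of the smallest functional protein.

A map based on clearing alone could label dispensable regions as essential, because active truncations may cloud the agar through partial digestion. We will therefore classify both turbid and clear zones as provisionally active. Before assigning boundaries, we will melt zone, distant and empty-vector plugs and separate their sugars by thin-layer chromatography. A construct will count as active when its plugs show an oligosaccharide ladder absent from both references. Since the visual pattern has limited supporting evidence, we will also sample beneath apparently negative constructs that determine a boundary.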